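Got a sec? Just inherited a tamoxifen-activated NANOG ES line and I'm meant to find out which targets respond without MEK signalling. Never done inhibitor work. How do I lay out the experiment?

Use four conditions: vehicle, 4-hydroxytamoxifen (4-OHT), MEK inhibitor, and both. Match solvents throughout and run three replicates on separate days. Include parental cells with and without 4-OHT, and don't substitute tamoxifen itself, which needs metabolic activation.

Assuming mouse cells, plate in serum/LIF the day before. If they're in 2i, adapt them out for a few passages first, as it already contains a MEK inhibitor. Add 1 µM PD0325901 for two hours, then 4-OHT, keeping the inhibitor present. Use the previous owner's dose, or pilot 100 nM to 1 µM with Esrrb as a positive control. Collect RNA at 6 hours for early targets and 24 hours for downstream effects.

Don't use 2i as your inhibitor condition. Its other drug, CHIR99021, can let ERK activity return from about 8 hours after feeding, making responses such as Nanog autorepression look MEK-independent. This may not happen in every line, so check yours with a 2i lane on the blot below.

Before sequencing, confirm that the block lasts to your final time point, including with NANOG activated. Blot for phospho-ERK and total ERK, and check that Egr1 and Dusp6 stay low. Lyse directly on the plate, because ERK rebounds quickly after washout. If activity creeps back, refresh the medium and drugs at 12 hours.

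Compare both drugs against inhibitor alone to find targets that respond without MEK, then use an interaction term in DESeq2 to find responses that change. MEK inhibition raises endogenous Nanog, so a lost response may simply be saturated. Confirm your key targets with a second inhibitor, such as trametinib.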